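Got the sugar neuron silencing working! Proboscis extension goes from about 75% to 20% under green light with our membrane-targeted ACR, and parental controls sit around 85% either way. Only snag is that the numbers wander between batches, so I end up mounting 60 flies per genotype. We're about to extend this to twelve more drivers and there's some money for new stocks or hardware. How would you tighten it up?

I'd standardize hunger first, since it is usually the biggest source of drift in proboscis extension. Your existing batches can check this. If controls wander too, suspect hunger or handling. If only the green light values move, suspect illumination or retinal. If only the experimental dark baseline moves, suspect your viewing light.

1. Fix the flies' state. Use one sex at 5 to 7 days old, starve for a set 22 to 24 hours, and test at the same time of day. Avoid CO2 for two days beforehand, and allow one to two hours in a humid chamber after mounting.

2. Keep retinal consistent. Feed 0.4 mM for three days in the dark, using food under a week old, and include it in the starvation vials.

3. Standardize the trial. Let flies drink water to satiety, then give three sucrose presentations per light condition, a minute apart, in balanced order. Start around 100 mM and choose a concentration just below saturation. Finish with 500 mM in the dark, excluding nonresponders by a preset rule.

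4. Spend the money on light delivery. Buy a power meter, a rigidly mounted LED with a triggered constant current driver, and an infrared camera with illumination. Check irradiance at the fly each session and score the videos blind. Infrared viewing may also close your small baseline gap of 75% versus 85%.

5. Screen in blocks. Start with 20 to 30 flies per driver over three days, including your working driver and shared effector control each day. Analyze each fly's light versus dark difference with day as a block, then confirm hits with fresh crosses and both parents. Subtle effects may still need 60.

I'd keep your current ACR, since it clearly works and that gap may be noise. Do compare each driver's dark baseline with controls, because strong expression with trafficking and ER export signals can impair unlit behavior with some opsins. If a deficit persists under infrared with stray light excluded, try fewer UAS repeats at the same landing site and confirm that silencing holds.

For stocks, get a matching empty driver control, plus split-GAL4 lines where expression is broad. Before scaling up, mount flies in rows on a jig so that each sits at the same distance from the LED.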